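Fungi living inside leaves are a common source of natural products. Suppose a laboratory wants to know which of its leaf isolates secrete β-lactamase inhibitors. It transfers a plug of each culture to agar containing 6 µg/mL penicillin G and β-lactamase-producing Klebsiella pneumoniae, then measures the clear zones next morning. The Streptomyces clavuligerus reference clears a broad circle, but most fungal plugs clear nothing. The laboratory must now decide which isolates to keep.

A zone forms when material diffusing from a plug disables enough β-lactamase for penicillin to survive and stop growth. When penicillin is scarce, even partly inhibited enzyme can probably dispose of it. A weak producer may therefore look blank at 6 µg/mL and clearly active at 60. The reference makes abundant clavulanic acid, so its zone says nothing about this blind spot, and replication cannot remove it. Before discarding anything, proceed as follows.

1. Sample cultures at several ages, because production can be transient. Soy agar at days 7–8 is the starting point for Streptomyces, and fungi may need other conditions.

2. Test every isolate on matched plates with 0, 6 and 60 µg/mL penicillin G. This is the decisive step. Add 0, 10 or 100 µL of 60 mg/mL stock per 100 mL agar.

3. Verify that the lawn is confluent at 60 and that sterile plugs leave it intact. If it thins, titrate to the highest dose allowing even growth. Include a known weak producer if possible.

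4. Read the plates together. Zones at both doses, with none on the penicillin-free plate, mark a candidate inhibitor. A zone only at 60 suggests a weaker or scarcer one. A zone without penicillin indicates an antibiotic, which could conceal an inhibitor. Record completely blank isolates as "not detected," giving medium, age and doses.

5. Extract hits with methanol, since ethyl acetate can leave polar inhibitors behind. Test whether the extracts block nitrocefin hydrolysis by cell-free indicator extract, alongside a solvent control.

6. If clavulanic acid is in question, analyze imidazole-derivatized aqueous extracts by HPLC. A zone does not identify a compound.

Support for 60 µg/mL is narrow and comes from Streptomyces. Treat it as a starting dose, and let the matched plates show whether it helps with fungi.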